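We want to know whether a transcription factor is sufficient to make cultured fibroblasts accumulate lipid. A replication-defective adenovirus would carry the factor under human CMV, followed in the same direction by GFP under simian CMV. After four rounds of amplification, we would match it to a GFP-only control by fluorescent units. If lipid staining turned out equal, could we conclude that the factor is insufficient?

That conclusion requires the green units to carry the factor. Suppose a fraction f of genomes retains it, while the rest keep only GFP and the backbone. Both kinds count toward the titre, so a nominal dose D delivers roughly fD intact units.

In ChAd63 grown in HEK293 cells, this promoter pair can leave f near zero within three passages, probably through recombination between the promoters. Your vector needs checking for the same loss, which would mimic an inactive factor.

Every genome contributes a backbone target to quantitative or digital PCR, but only retaining genomes contribute the gene. The measured gene/backbone ratio is thus kf, where k reflects the assays. Parental plasmid has f = 1 and supplies k, giving:

f = (gene/backbone in virus) / (gene/backbone in plasmid).

Measure this at the working passage. Also digest purified viral DNA beside the plasmid to release the gene, looking for a weakened fragment and new bands. If loss appears, use separate vectors at a titrated ratio, or try CMV with EF1α. Interpret the staining only with a verified stock.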